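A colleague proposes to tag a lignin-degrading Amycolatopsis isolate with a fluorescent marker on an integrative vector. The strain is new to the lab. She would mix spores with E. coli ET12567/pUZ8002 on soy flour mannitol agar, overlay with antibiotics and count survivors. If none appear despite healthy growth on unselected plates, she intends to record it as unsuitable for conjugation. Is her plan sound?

The mating is reasonable, but it cannot support that verdict. Healthy growth does not show that an agar suits plasmid transfer. In a related actinomycete, Streptomyces sp. MC1, soy flour mannitol supports growth but gives no colonies that have acquired the plasmid pSC001, whereas casein starch agar does. On casein starch, MC1 also typically gives 10 to 30 times as many with donor S17-1 as with ET12567/pUZ8002. Neither preference is established for her Amycolatopsis, but if it shares them, she would abandon a usable strain.

She should divide one spore batch among four matings, covering each donor on each agar, with 10 mM MgCl₂ throughout. Every plate gets 10⁷ spores and 10⁷ washed donor cells. Matching controls with donors lacking the vector should stay blank under selection. On day ten she should count all colonies, however odd, then restreak candidates and amplify both vector–chromosome junctions by PCR.

If her original conditions deliver enough verified clones, she should keep them. If not, she should do the tagging with the most productive combination.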